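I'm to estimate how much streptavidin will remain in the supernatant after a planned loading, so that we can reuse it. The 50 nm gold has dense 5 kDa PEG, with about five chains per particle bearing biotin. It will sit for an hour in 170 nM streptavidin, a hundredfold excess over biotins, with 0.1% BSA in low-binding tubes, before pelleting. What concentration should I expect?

Loss to the plastic would be the obvious worry, but the carrier protein and tubes should keep it small.

I notice that the sites are few and flush with a packed layer, and obscured sites take up less than their number suggests. Nerve terminals can likewise look empty of alpha-synuclein, possibly because aggregation hides an antibody's site. Here the necessary crowding is present: equal-length PEG probably buries biotin, slowing association to around 10²–10³ M⁻¹s⁻¹, so most particles may well stay empty.

Can that move my answer? If every biotin took one streptavidin, the gold would remove 1.7 nM. If none did, it would remove nothing. The supernatant therefore lies between about 168 and 170 nM whatever the loading, a range comparable to my pipetting error.

The ordinary mass balance is enough for this question. I'll report about 170 nM.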